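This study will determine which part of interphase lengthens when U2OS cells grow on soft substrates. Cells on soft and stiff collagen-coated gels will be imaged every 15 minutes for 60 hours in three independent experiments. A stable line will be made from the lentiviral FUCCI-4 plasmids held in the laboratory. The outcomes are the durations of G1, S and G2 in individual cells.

**Eligible line.** Only cells made with H1-Maroon1 deleted before packaging will be analyzed, with the deletion confirmed by sequencing. The unmodified vector can reduce U2OS proliferation when stably expressed, which would compromise baseline durations on both gels. None of our outcomes requires its chromosome condensation signal.

**Founding population.** Following dual antibiotic selection, asynchronous cells will be sorted along the cycling path of Geminin against SLBP, colored by Cdt1. Geminin-low events at the top of both other channels will be excluded. These are frequently quiescent or senescent, and accepting them as G1 would inflate its apparent length.

**Measurements.** Nuclei will be segmented on the merged channels, with perinuclear background subtracted. Low Geminin with moderate SLBP and modest Cdt1 will define G1, intermediate Geminin will define S, and peak Geminin with declining SLBP will define G2. Durations will be compared between gels within each experiment.

**Validation.** Because the histone defect is sparsely documented and its removal does not guarantee normal cycling, we will first check growth against parental cells, check gates against DNA content and record a 60-hour pilot.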